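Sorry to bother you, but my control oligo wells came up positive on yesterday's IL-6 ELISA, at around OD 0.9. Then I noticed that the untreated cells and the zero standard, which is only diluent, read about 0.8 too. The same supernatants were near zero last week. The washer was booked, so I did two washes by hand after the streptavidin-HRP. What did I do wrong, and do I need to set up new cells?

The two washes almost certainly left streptavidin-HRP behind, and you don't need new cells. Your zero standard was high too, so the background comes from the ELISA.

1. Rerun the saved supernatants on a fresh plate with new standards, rather than subtracting such a high blank.
2. After the HRP step, wash five to seven times with about 300 µL per well, soaking for 30 to 60 seconds and blotting firmly on clean towels. Washing by hand is fine.
3. Check that the TMB is colorless, and pour it into a clean reservoir.

If sample is scarce, run one strip of blanks and standards first, expecting a zero around 0.1 or below. Should it stay high, check the HRP dilution and make fresh wash buffer and diluent.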